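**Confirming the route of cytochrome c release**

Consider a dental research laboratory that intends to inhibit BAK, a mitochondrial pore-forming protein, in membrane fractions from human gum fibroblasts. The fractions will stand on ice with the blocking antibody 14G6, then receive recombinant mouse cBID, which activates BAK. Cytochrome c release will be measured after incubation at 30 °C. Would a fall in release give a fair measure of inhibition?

It would. The species of the BAK determines how this antibody should be applied. In fibroblast membranes, mouse BAK is bound and blocked efficiently only after warm pre-incubation with 14G6, at 30 °C, whereas ice suffices for human BAK. Here the mouse component is the activator, and the antibody's target is human. The laboratory should therefore keep its cold step, giving 0.1 mg/mL antibody 30 minutes on ice before adding cBID, and read inhibition against an identically handled sample without antibody.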